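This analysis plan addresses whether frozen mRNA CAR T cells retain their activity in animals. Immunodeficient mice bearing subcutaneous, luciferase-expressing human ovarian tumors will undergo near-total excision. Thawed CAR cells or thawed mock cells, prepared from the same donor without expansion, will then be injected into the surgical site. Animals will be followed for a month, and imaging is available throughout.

The primary analysis will compare arms on change in log bioluminescence from the postoperative baseline, averaged across days 2, 4, 6 and 8. Final remission will be secondary, because unexpanded mock cells may eventually clear 80–100% of such remnants, making an active product look useless. That clearance typically starts around day 8, as CAR expression wanes. These expectations have limited support from another tumor model, with timing based on two expanded-cell doses. A pilot for each donor will therefore fix the window and assess whether five days of expansion lowers background clearance.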